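A hasty reader, seeing mice sleep less after ivermectin silences some engineered neurons, would call those neurons sleep-promoting. Yet high doses also keep mice awake when they lack the channel through which the drug does its silencing.

Similarly, an enzyme that moves charge across a membrane should accelerate when valinomycin removes the opposing voltage. But valinomycin can inhibit a nitric oxide reductase directly, hiding the acceleration. In both cases, two drug actions are read as one.

**Exercise.**

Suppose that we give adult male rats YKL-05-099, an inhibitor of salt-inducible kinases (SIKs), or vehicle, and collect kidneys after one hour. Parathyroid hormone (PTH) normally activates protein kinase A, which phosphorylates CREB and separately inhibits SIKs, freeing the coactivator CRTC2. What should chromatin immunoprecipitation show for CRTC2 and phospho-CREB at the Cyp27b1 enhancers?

**Solution.** One drug is being compared with vehicle, so anything else it disturbs will be counted with its target. Like ivermectin, it reaches the whole animal, including the glands that control this pathway. The diagram predicts CRTC2 alone, but in mice this compound can raise PTH, which probably explains an accompanying hormone-sized gain in phospho-CREB. Whereas valinomycin hides an effect, this would add one, wrongly suggesting that kidney SIKs control CREB occupancy.

Expect CRTC2, therefore, and possibly phospho-CREB too. Reports of the PTH rise are mixed, and in rats it is a suspicion to test. Because a downstream inhibitor can raise the upstream hormone, measure PTH and the gene's suppressor, FGF23, from 30 minutes to 24 hours, including one and three hours. Add a PTH-treated group and the unrelated inhibitor SK-124. If SK-124 recruits CRTC2 while raising neither PTH nor phospho-CREB, and YKL-05-099 raises both, call the phospho-CREB gain probably indirect.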